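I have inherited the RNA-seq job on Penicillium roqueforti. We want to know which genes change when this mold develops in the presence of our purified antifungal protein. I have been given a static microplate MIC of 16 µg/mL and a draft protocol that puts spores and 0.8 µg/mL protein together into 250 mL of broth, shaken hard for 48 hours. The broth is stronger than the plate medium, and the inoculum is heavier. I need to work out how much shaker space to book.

An MIC like this comes from watching spores grow in tiny, motionless wells, and it describes those conditions. Under hard shaking, a protein present from inoculation can prevent growth at around a sixtieth of that value. For me that would be about 0.27 µg/mL, and even half of it might leave only a twentieth of normal biomass. So 0.8 could give me clear broth, however many flasks I book. I cannot trust the extra nutrients and spores to prevent that.

The size of this shift is known for just one protein and fungus, so I need my own numbers. I will run the exact 250 mL protocol with twofold steps from 1 down to about 0.016 µg/mL, plus an untreated flask, extending either way until I see partial growth. Then I will weigh the harvests, confirm a usable dose, and divide the mass I need by its yield, rounding up, to get my flask count.

Could I just pulse grown mycelium? That would reveal the acute response, but our question concerns development under exposure. I will book the pilot first.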